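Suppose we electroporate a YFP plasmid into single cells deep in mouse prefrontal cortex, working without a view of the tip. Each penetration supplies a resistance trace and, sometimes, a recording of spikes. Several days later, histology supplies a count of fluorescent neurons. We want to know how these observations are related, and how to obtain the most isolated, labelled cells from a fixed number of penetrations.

A labelled neuron requires three successive events, so yield per penetration is Y = c × n × e. Here c is the probability of contact, n the probability that the contact is a neuron, and e the probability that this neuron survives pulsing and expresses.

Resistance rises when a membrane obstructs the tip, so it reports only contact. A progressive rise of 8–10% suffices, so stop there and release pressure.

Spikes address n. Since neurons can be silent, inject single 2–5 ms pulses of 10–200 nA into quiet contacts, and electroporate only those that fire.

Neither signal measures e. With the obvious filling, saline or ACSF, e can be near zero while detection looks normal, and no improvement in c or n can compensate. Therefore, dissolve the plasmid in potassium gluconate internal solution, for which Y is roughly one sixth.

The mechanism is unproven and the evidence comes from one laboratory. Estimate your own Y by dividing labelled neurons by penetrations in two or three pilot brains.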